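When does a measurement become an intervention? Whole-cell recording connects a neuron's interior to a pipette of artificial solution. At some rat cortical synapses, this slowly increases transmission, possibly because a calcium buffer escapes. The recording looks healthy, but its late values overstate the intact synapse's strength.

In general, a result obtained through contact with a working system describes the system and the instrument together.

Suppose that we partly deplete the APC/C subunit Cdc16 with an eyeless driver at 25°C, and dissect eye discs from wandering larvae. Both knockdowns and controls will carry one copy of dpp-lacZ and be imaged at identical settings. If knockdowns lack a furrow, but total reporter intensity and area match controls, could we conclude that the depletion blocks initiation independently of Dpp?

The conclusion concerns tissue without an instrument, while all the evidence would come from tissue containing one, whose contribution cannot be separated out. Here dpp-lacZ takes the pipette's place. A physiologist can approximate the native state by measuring early, but an inherited reporter offers no such window, so separate animals are needed.

The error also runs the opposite way. Although controls tolerate it, dpp-lacZ can push a partial APC/C knockdown from poor progression to no furrow, even with normal total reporter signal. Extra dpp regulatory DNA might weaken Dpp autoactivation, or the insertion site or background might be responsible. Neither half of the conclusion would be secure.

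Raise control and knockdown siblings with and without the reporter at 25°C, and compare Elav staining and furrow morphology. Posterior medial photoreceptors in reporter-free knockdowns would show that initiation occurs. If only carriers lack them, treat the reporter chromosome as an enhancer. Judge Dpp's involvement by staining reporter-free discs for phospho-Mad.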